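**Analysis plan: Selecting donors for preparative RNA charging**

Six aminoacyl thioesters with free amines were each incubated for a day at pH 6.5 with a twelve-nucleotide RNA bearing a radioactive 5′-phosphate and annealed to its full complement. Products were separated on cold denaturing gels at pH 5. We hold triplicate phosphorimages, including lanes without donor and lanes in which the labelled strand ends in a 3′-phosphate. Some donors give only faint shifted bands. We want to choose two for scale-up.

Rank the donors directly by the fraction of labelled RNA charged, calculated after background subtraction as shifted signal / (shifted + unshifted signal). Faint bands can be read as poor charging under these conditions.

A 5′-phosphate undermines that reading when a mononucleotide such as AMP stands in for RNA. There the monoester sits on the same sugar as the diol and suppresses acylation, probably by raising its pKa, so the plain nucleoside is the better model. Here the labelled phosphate is at the far end of a twelve-residue strand. The reacting residue has RNA's normal, singly charged diester, and no replacement acceptor or correction is needed.

Use the donor-free lanes to set background, and verify that the 3′-phosphate lanes are nearly empty of product, as expected when pairing protects internal hydroxyls. Report each donor's mean and spread, treat differences within that spread as ties, and advance the best two. Experience with this chemistry varies between labs, and RNA structure affects yield, so check both donors on a small portion of the preparative RNA first.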